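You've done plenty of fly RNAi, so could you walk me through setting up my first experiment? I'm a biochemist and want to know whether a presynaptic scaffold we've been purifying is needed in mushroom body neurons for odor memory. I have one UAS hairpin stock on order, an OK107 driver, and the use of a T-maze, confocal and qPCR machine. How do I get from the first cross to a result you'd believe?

I haven't done bench work myself, but I'd aim for adult-only knockdown, confirmed with a second, nonoverlapping hairpin. Order that and tub-GAL80ts now, and check whether your hairpin needs UAS-Dicer-2, which often helps long ones.

For a pilot, cross about ten OK107 virgins to five hairpin males at 25°C, scaling to bottles for behavior. Cross each parent to the matching background stock for driver-only and hairpin-only controls. Progeny emerge in ten days. Select against balancers and allow two days' recovery from CO2.

Get wild types learning first, under dim red light at about 70% humidity. Give 50 to 100 flies, three to seven days old, one odor for a minute with twelve 60 V shocks, then air, then the other odor unshocked. Start with 3-octanol and 4-methylcyclohexanol near 1:1,000 in mineral oil, adjusting until naive flies split evenly. Allow two minutes to choose. Score correct minus incorrect over total, averaging reciprocal odor pairings as one replicate. Expect immediate scores around 0.6 to 0.8. Then run eight to twelve blinded replicates per genotype at three minutes and three hours to separate learning from retention, and check odor and shock avoidance.

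Verify knockdown by staining, since whole-head qPCR dilutes a mushroom body change. Your purified protein could supply the antigen. Check lobe anatomy with anti-FasII too.

Also stain for the scaffold's closest partners, such as Unc-13A and Cac for an active zone protein. In larval motor neurons, prolonged knockdown of one release component can lower its partners' mRNA and protein, though mushroom bodies may differ. A second hairpin won't rule this out. If a partner falls, report a combined perturbation, and test whether restoring it rescues memory before claiming a direct role.

Next, add GAL80ts, raise flies at 18°C, and shift adults to 30°C for five to seven days, alongside shifted controls and unshifted siblings. Scaffolds can turn over slowly, so extend induction if protein remains. Because OK107 also expresses elsewhere, confirm with R13F02-GAL4.

I'd believe a deficit against both parental controls with both hairpins, with reduced protein, partner levels checked, intact lobes and normal sensory responses.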